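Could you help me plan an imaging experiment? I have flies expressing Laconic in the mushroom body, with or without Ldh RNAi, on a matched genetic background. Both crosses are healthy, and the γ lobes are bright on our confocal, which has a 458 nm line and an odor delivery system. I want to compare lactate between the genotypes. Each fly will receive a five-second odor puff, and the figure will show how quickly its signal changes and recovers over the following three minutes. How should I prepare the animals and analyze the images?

Image these flies live, in the usual way. Live imaging can be an unnecessary burden when the question concerns resting differences between genotypes, because those remain detectable in mushroom bodies fixed in ice-cold 4% paraformaldehyde for 30 to 45 minutes. You, however, are following each fly through a response and a recovery. A fixed brain gives only one moment, so it cannot supply that curve.

1. Collect flies of the same age and sex, and alternate genotypes within a consistent window of the day.
2. Mount each fly with its antennae dry and free. Open a window in the head cuticle, cover the brain with physiological saline, and allow the same settling time for every animal.
3. Excite at 458 nm and collect mTFP and Venus emission simultaneously. Start at about one frame per second, using the lowest laser power that gives a clear signal.
4. Record a minute of baseline, deliver the puff, and continue for three minutes. Also record trials with clean air to reveal bleaching and movement artifacts.
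5. Correct for motion and background, then outline the γ lobes separately from the other lobes. Pooling them could dilute a local response.
6. Calculate R = Venus/mTFP for every frame, and let R0 be the baseline mean. Plot (R0 − R)/R0. Laconic loses FRET when it binds lactate, so this quantity rises when lactate rises.
7. Finish by applying 40 mM lactate and confirming that R falls. Without that response, a flat odor trace is uninterpretable.
8. Extract the peak change, time to peak and half-recovery time, and compare genotypes using one value per fly for each measure.

Report R0 as well. Ldh knockdown is expected to lower resting lactate in the γ lobes, so the genotypes may start at different points on the sensor's response curve.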